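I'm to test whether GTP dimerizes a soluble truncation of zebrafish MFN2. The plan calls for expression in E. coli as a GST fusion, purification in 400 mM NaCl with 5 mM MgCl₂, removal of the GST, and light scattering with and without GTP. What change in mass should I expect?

Everyone will point out that GST forms dimers, but it comes off before I measure.

I'm more bothered that my stimulus is also a normal constituent of the host. A sample that arrives already stimulated has little room to respond. Tumour cells can seem indifferent to added exosomes, the vesicles that cells shed, possibly in part because they are bathed in their own.

If bacterial nucleotide stays bound, my control will run heavy, the change will fall well short of a doubling, and I'll underestimate what GTP does.

Human truncated MFN2 does keep host nucleotide in these buffers, and is mostly dimeric. For the fish protein that's only a suspicion, so I'll check a denatured aliquot by HPLC. If it's loaded, I'll omit magnesium, use 1 M NaCl through lysis and affinity purification and 800 mM in dialysis, and add 5 mM MgCl₂ and 150 mM KCl only at gel filtration. Then I'll check for stable, empty monomer before adding GTP.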